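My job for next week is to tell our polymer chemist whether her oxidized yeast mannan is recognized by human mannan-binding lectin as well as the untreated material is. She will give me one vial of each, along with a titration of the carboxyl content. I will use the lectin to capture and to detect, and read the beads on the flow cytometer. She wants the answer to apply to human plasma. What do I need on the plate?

Carboxylated mannan reads lower than native in this sandwich, by an amount that changes with calcium. Going from 5 mM to 30 or 100 mM gives back some of its signal and does nothing to the native signal. Any one buffer would tell me only part of the story.

So I need both vials at those three calcium chloride levels, and also at physiological calcium. That last condition matters most: 5 mM is already above plasma, and the gap at plasma levels is still an open question. Each condition gets blanks and keeps its calcium through capture, washes and detection. I will dilute from 100 to 0.78 ng/mL, further if necessary, so that saturation hides nothing.

Should the gap shift, I will check whether 75 mM extra sodium chloride at 5 mM calcium recovers as much as 30 mM calcium does, which would suggest a general salt effect.

With the cause unsettled, I cannot call the high-calcium result the real one. She will get every curve, with any shift described as buffer-dependent, and my answer will come from physiological calcium.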